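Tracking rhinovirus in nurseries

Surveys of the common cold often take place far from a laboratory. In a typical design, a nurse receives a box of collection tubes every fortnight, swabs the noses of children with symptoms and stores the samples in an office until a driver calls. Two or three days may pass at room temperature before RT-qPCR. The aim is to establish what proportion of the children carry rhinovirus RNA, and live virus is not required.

Protection should begin when the swab enters the tube, since later treatment cannot recover RNA that nasal RNases have degraded. Supply each tube containing 0.4 mg of proteinase K in 1 mL of nuclease-free water. Although dilute and unbuffered, the enzyme lasts the fortnight without refrigeration. Within three days of sampling, warm the unopened tube at 37°C for half an hour, then at 75°C for another half hour, and purify the RNA. This practice rests on modest SARS-CoV-2 evidence, so verify rhinovirus recovery with paired swabs, and regard heated samples as infectious until shown otherwise.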